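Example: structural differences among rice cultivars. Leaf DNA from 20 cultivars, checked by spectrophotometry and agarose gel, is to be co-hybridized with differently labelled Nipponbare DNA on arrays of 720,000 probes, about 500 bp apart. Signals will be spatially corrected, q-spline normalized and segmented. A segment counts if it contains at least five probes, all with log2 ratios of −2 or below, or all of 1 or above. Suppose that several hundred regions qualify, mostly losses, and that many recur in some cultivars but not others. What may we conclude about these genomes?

I'll follow a piece of leaf DNA from harvest to array. Wounding and waiting alter transcription within minutes, but they don't remove particular nuclear loci, and serious degradation would show on the gel. The copy number I care about should arrive intact.

Next the fragment is labelled and competes for its probe. Could dye bias or noise fake a call? Five neighbouring probes, spanning about 2 kb, would all need a fourfold drop or a twofold rise. Even if a generous 1% of probes crossed a threshold independently, I'd expect far less than one such run per array. Correlated bias is more plausible, but it is usually much smaller than these thresholds after correction, and it should largely follow the same probes across cultivars. Recurrence in only some cultivars fits inherited differences better.

Finally, the fragment may be present but pair poorly. Ordinary rice polymorphism, roughly one difference per few hundred bases, won't cut five successive signals fourfold. An exceptionally divergent or replaced segment could, so some losses may be of that kind.

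I would conclude that these cultivars really differ from Nipponbare at several hundred regions of kilobase size or larger, mostly through sequence that is absent, reduced in copy number or highly diverged, and that many variants are shared, probably by descent. The excess of losses is expected, because the array cannot see sequence that its reference lacks and gains are harder to detect. It doesn't imply smaller genomes, and a loss may equally be an insertion in Nipponbare.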